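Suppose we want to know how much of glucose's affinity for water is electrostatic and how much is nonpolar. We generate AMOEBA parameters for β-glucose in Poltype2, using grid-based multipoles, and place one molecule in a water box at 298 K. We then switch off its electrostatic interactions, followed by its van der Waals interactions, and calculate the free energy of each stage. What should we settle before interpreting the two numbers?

Start with their sum, because whatever is missing from the total is missing from your breakdown too. By default, Poltype2 multiplies the quadrupoles on hydroxyl oxygens by 0.7. That weakens the attraction to water, and glucose ends up roughly 4–5 kcal/mol less favourably hydrated than the customary −25.5 kcal/mol. Longer sampling will not recover the difference.

So open the parameter file and find out which factor was applied. If it was 0.7, make a copy with every hydroxyl oxygen quadrupole component divided by 0.7. Run both stages with each file, changing nothing else. Totals near −20.5 for the scaled model and −26 for the full one tell you to take the full one. Should the scaled model already give about −25, or the full one overshoot by several kcal/mol, stay with the default.

Notice that a good total does not certify each part. Full quadrupoles might be compensating for a van der Waals error, for instance. Even the target is uncertain, as a different derivation yields about −18, favouring scaling. For our lone glucose, we adopt −25.5 explicitly and report the breakdown of the full-quadrupole model.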